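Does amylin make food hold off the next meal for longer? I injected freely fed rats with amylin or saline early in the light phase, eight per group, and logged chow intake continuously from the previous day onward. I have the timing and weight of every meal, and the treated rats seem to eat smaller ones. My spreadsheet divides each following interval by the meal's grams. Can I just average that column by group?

Best answer: That average could credit amylin with extra satiety merely for shrinking meals, because it attributes baseline waiting and earlier meals' leftovers to fewer grams.

Estimate fullness instead, beginning at zero after a long pretreatment pause. Across each gap, fullness x falls to max(0, √x − k × gap/2)², and each meal adds its grams. Give both groups the k that best predicts held-out saline intervals. Regress light-phase intervals on the preceding meal-end fullness with `interval ~ fullness * group + (1 | rat)`. Intercepts estimate baseline waiting, and slopes estimate delay per gram. Slower emptying can also steepen slopes, so measure emptying separately.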